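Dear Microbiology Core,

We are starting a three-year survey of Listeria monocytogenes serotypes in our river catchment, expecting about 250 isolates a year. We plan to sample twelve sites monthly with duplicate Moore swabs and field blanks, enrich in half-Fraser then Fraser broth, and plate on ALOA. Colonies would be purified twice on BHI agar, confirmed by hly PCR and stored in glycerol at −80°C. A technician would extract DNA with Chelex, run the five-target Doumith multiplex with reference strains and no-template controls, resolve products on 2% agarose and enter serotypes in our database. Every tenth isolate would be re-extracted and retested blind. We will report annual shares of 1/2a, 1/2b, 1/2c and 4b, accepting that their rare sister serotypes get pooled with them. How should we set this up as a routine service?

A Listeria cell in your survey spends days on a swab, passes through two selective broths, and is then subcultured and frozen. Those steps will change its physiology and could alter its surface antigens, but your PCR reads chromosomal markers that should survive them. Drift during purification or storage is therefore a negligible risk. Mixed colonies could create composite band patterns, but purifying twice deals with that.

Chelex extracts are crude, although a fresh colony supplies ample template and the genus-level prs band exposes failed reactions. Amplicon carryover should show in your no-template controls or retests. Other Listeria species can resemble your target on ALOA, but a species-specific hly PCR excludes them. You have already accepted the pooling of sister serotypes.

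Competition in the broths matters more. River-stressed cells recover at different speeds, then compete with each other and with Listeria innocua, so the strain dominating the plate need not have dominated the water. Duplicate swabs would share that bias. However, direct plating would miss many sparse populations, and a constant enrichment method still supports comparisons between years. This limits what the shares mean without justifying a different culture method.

What would happen, though, if a strain's markers did not match its antigens? Your reference strains show that the reaction works on typical genomes, and the blanks show that it is clean. Blind re-extraction reads the same genome again and returns the same bands. None of these controls tests whether a correct band pattern gives the correct serotype.

Whether that gap matters cannot be worked out from the design, but a small amount of experimental evidence indicates that it does. Some 4b strains, notably ST782, lack ORF2110, and some 1/2a strains have lost lmo0737 and gained ORF2819. Both occur in surface water and give an ordinary 1/2b pattern. Your 1/2b share therefore risks being too high, and your 4b and 1/2a shares too low, by an unknown amount.

I would run the bench workflow as planned, but treat every 1/2b profile as provisional. Revive each such isolate and serotype it with the full O and H antiserum panels. You need both, because O antigens separate 4b from 1/2b and H antigens separate 1/2a from 1/2b. Until then, enter it as "PCR profile IIb, serotype unconfirmed."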